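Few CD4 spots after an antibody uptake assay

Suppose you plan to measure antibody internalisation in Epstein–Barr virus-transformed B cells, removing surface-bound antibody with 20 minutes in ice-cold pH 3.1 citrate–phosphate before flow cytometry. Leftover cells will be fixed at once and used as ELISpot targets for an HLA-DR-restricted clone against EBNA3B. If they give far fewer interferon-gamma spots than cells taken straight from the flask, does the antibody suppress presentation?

Such a drop can arise from the wash alone. In these lines, that acid exposure strips T cell-detectable epitopes from class II just as it does from class I. Living cells present again, but immediate fixation prevents recovery.

Set aside ELISpot targets before the acid step, and compare antibody-treated cells with identically handled isotype controls. If you must use acid-washed cells, neutralise, wash and reculture both groups, fixing samples immediately and over several days. Confirm that the controls survive and regain recognition of your epitope. Judge the antibody only against controls with the same acid exposure and recovery time.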